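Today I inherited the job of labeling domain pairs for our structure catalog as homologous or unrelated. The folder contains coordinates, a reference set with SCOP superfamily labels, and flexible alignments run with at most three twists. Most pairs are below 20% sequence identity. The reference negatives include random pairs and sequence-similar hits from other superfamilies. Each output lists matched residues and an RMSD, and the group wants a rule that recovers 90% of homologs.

My first concern is what that RMSD measures. With three twists, up to four blocks get their own placement. Unrelated domains have similar short stretches, so they benefit greatly from that freedom as well. The cap won't protect me. I want the aligner to decide which residues correspond, and then I want one rigid fit to judge them.

I'll extract the N pairs, preferably from before any last extension that adds residues within a rigid distance cutoff, because that would shift both of my features. The block transformations get discarded. I must read Cα positions from the input files, since an exported twisted model would bring the problem straight back.

After centering each matched set on its own centroid, I have columns aᵢ and bᵢ. I'll form H = Σ bᵢaᵢᵀ and take its SVD, H = USVᵀ. My rotation is R = V diag(1, 1, det(VUᵀ)) Uᵀ, giving RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Outlier pruning stays off because the large residuals are evidence I need. If my values aren't generally above the twisted ones for identical residues, I'll look for a bug.

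Short alignments fit easily, so I'll use s = RMSD − mN and call low scores homologous. On training pairs, I'll scan m, set each threshold to keep 90% of homologs, and take the combination that rejects the most negatives. Should anyone need p-values, I can use Φ((s − μ)/σ), where Φ is the standard normal cumulative distribution and μ and σ are the mean and standard deviation for random unrelated pairs, once I've checked normality.

I don't know how large the improvement will be. I'll compare rigid and twisted true negative rates at matched sensitivity on withheld superfamilies, keeping the easy random negatives separate from the sequence-similar ones.

Relatives with big hinge movements will need inspection and perhaps domain-by-domain scoring. I also can't claim that this rejects unrelated proteins with the same fold.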